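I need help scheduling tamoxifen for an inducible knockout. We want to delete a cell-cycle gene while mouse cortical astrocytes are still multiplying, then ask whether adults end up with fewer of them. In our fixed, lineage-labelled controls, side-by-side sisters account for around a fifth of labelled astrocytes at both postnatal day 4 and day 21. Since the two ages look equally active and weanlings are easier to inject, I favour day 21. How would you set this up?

Induce within the first days after birth. By day 21 proliferation is nearly over, and deletion could leave cell numbers unchanged even if the gene is essential for division.

Your matching percentages are expected. As the cortex matures, fewer pairs form, but sisters also move apart less and many apparently stay together, holding the figure near 20%.

First measure the EdU-positive or Ki67-positive fraction of labelled astrocytes in controls on days 4, 7 and 21. Then time tamoxifen so that the protein is lost while that fraction is high, and confirm the loss by staining.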